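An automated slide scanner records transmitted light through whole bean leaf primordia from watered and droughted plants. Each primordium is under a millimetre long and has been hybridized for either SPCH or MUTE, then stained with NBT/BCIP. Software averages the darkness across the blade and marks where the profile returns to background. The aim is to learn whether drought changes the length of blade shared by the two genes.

Darkness requires accumulated precipitate. Crowded expressing cells supply plenty, whereas isolated ones may leave nothing detectable. The profile can therefore end before expression does, shrinking the calculated overlap, and rescanning cannot recover stain that never formed.

It follows that detection must work cell by cell. Develop each probe with peroxidase and fluorescent tyramide, clear for two days in ClearSee containing 1% Calcofluor White, and take full-length confocal stacks alongside sense controls. Compare the genes' ranges of positive-cell positions, expressed as fractions of primordium length. Losses are not universal, so check both treatments.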